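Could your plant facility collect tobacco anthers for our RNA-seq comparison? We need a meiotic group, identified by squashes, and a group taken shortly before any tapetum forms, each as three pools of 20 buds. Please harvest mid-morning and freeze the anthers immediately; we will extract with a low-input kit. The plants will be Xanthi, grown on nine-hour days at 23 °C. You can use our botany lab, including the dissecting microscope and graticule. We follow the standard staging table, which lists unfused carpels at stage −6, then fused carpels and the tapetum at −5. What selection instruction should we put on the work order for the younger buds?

The meiotic buds will be identified by looking inside the anther, but the younger ones would be identified by looking at a neighbouring organ. Writing "unfused carpels" is tempting because it is easy to score under a dissecting microscope. It works only if carpel fusion and tapetum formation keep the same relative timing in these plants as in those used to build the table.

These are Xanthi on nine-hour days at 23 °C, and nothing here establishes that the table describes that cultivar under those conditions. A uniform slowing of development would be harmless. However, carpel closure does not cause the anther wall to divide, and genotype or growing conditions could shift one whorl relative to the other. With the two events listed just one stage after the target, there is little margin. Borrowing the table's bud lengths would rest on a similar assumption.

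Would the sequencing notice a small error? Very probably, because the young tapetum switches on distinctive genes, and a few advanced buds among twenty could put those transcripts into the supposedly pre-tapetal pool. All three pools could share the error and agree beautifully. Mid-morning harvesting and immediate freezing deal with time of day and handling, and the kit deals with the small tissue mass, but none verifies the stage. Nor can a dissecting microscope resolve the wall layers, and squashing disrupts their arrangement. Once the anthers are extracted, that evidence is gone.

I would therefore do one calibration before collecting, using about fifteen buds from these plants spanning carpel fusion. I would record carpel state and anther length with the graticule, then examine stained transverse sections under a compound microscope. If unfused carpels reliably mark anthers just short of tapetum formation, that criterion can stay. If a tapetum is already present, I would move to smaller anthers and select by length alone.

The work order should read: "Collect younger buds within the anther length range shown by sections of this batch to immediately precede a distinct tapetal layer. Hold this harvest until that range is supplied."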